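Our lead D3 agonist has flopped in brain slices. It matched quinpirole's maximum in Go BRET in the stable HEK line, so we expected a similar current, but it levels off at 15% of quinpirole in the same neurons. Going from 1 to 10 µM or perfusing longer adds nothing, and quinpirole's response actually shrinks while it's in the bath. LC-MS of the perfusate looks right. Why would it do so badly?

Your lead is most likely a partial agonist whose low efficacy was hidden by receptor reserve in the HEK line. With abundant receptors, even very weak activation can max out Go BRET, whereas neurons have far less spare capacity. The shrinking quinpirole response is the giveaway, because your compound is occupying receptors while activating them poorly. The plateau and LC-MS argue against a delivery problem.

Go BRET doesn't saturate in every system, so check your D3 line with a known weak partial agonist such as aripiprazole. If that also matches quinpirole, your plateaus can't rank efficacy. Then repeat the BRET with transient receptor DNA titrated down over about a hundredfold range, keeping the sensor constant. Your lead's maximum should fall well before quinpirole's. Partial receptor inactivation with EEDQ is an alternative in the stable line.

Quinpirole also activates D2, which may carry much of your current, particularly in midbrain dopamine neurons. At 1 to 10 µM, your lead could be a partial agonist there too. Run D2 BRET in agonist and antagonist modes, using Gi1 because it is less amplified than Go, and test both slice responses against a D3-selective antagonist such as SB-277011-A at around 100 nM.

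Desensitisation or rundown is less likely. Recovery of quinpirole's response after washout, alongside stable responses in quinpirole-only slices, would argue against rundown, though lipophilic compounds wash out slowly.

If you need a full agonist, rerank your analogues before cutting more slices, using low receptor expression or a less amplified readout where aripiprazole is clearly partial.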